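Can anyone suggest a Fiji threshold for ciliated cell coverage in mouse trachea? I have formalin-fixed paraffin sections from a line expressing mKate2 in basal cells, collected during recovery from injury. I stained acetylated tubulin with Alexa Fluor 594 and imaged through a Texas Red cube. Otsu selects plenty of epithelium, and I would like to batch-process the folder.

Best answer: Your basal cells carry mKate2, which shares that cube and can remain fluorescent after embedding and dewaxing. Otsu may be counting them, inflating your coverage, and no threshold separates signals of equal brightness. Check by imaging dewaxed reporter and injury-matched reporter-negative sections, with DAPI alone and identical settings. Look for filled basal cells unique to the reporter tissue. Unless that rules out survival, stain new sections with Alexa Fluor 647. Before batching, confirm that the reporter-only slide measures close to zero in that channel.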